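Read hastily, a blank senescence stain after bafilomycin says that the senescent cells have gone. They are still there, enlarged and bearing other markers. The drug has probably disabled the lysosomal enzyme that makes the colour.

A fainter protein band after prolonged, high-dose MG132 is just as deceptive. Blocking degradation should strengthen it, but the introduced gene's RNA can fall, for reasons unknown. I see one pattern in both, with the treatment acting on whatever generates the readout.

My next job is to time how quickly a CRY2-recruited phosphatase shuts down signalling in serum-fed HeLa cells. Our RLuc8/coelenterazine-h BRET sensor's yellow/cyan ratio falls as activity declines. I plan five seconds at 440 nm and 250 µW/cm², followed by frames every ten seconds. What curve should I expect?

My trigger also bathes my reporter, so the curve could mix two effects. The lamp stands in for the drugs, and luminescence for the stain or band. Any false rise would conceal the early fall, making the phosphatase seem slow or even briefly stimulatory.

This exposure is known to cause such a rise. By a mechanism still unproven, it suppresses RLuc8/coelenterazine-h emission and elevates yellow/cyan for up to about two minutes.

I will use 100 ms at 490 nm instead, excluding 440 nm and starting near 55 µW/cm². Before fitting any rates, I want to see a red tag on CRY2 reach the membrane, and a flat ratio in identically pulsed sensor-only cells with substrate.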